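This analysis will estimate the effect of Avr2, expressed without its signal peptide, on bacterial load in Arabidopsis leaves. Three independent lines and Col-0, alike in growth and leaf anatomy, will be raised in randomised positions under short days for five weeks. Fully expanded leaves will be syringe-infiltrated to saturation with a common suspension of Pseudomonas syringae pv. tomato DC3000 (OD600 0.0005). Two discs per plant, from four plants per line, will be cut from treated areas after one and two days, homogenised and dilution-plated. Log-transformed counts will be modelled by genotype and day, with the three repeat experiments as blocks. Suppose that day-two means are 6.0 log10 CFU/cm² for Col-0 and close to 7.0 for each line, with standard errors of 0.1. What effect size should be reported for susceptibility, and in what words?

Infiltration to saturation fills the leaf's air spaces with suspension, so the starting dose depends on bacterial concentration and air-space volume per unit area. Could the transgenic leaves simply receive more bacteria? They share one suspension with Col-0 and have the same anatomy, so doses should differ by tens of percent at most, with no consistent direction. Explaining a full log by delivery would require them to take up about ten times as much liquid, which they cannot hold. The difference therefore reflects how the bacteria fare after entry, and agreement among three independent lines ties it to Avr2.

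The effect is 1.0 log10 CFU/cm². The standard error of each difference from Col-0 is about 0.14, giving a rough 95% interval of 0.7 to 1.3, with exact limits taken from the blocked model. The report should read: "Expression of Avr2 without its signal peptide increased susceptibility to DC3000. Two days after infiltration, each of three independent lines supported about tenfold more bacteria than Col-0 (approximate 95% confidence interval, fivefold to twentyfold)."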